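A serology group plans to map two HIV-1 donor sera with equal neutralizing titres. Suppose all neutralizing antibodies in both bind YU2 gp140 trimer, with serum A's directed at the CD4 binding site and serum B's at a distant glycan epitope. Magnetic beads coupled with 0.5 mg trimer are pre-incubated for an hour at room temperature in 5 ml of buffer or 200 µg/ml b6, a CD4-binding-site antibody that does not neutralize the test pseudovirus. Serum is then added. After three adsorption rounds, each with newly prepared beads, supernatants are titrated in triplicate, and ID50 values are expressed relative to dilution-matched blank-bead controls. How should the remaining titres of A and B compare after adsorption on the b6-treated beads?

Let's start with whether b6 keeps its sites covered, since any exposed sites could capture A's antibodies. We have 1 mg of b6, roughly 7 nmol, against roughly 3.6 nmol of gp140 protomers. No wash is described, so around half a micromolar or more stays free, far above its likely nanomolar dissociation constant. Serum antibodies would have to compete comparably to displace much of it, but b6 has a head start and probably outnumbers the diluted neutralizing fraction considerably. Each round also brings freshly blocked beads, so we expect only modest leakage.

Now, what else differs from our blank-bead control? Dilution cancels, but carried-over b6 does not. It would matter if it neutralized the virus or shielded it from A's antibodies. We know it does not neutralize, and that generally reflects poor binding to functional spikes, so substantial shielding is also unlikely. Nor should bound b6 obstruct B's distant glycan epitope.

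So A should retain most of its titre, with a relative ID50 approaching 1, while B should fall to a small fraction of control, much as it does on unblocked beads. Buffer-treated trimer beads should deplete both, making A's rescue by b6 the signature of CD4-binding-site specificity.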